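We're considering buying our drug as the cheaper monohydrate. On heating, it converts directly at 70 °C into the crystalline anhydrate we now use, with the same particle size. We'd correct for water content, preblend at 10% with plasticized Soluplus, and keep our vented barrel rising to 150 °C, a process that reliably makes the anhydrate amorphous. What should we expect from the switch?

A solid that changes before its carrier softens does raise a question of timing, because an easily dissolved intermediate could expire while the polymer is still stiff. Carbamazepine dihydrate probably loses its temporary disorder that way, which is the reason for feeding it separately into a cooled melt at a kneading block.

But there has to be a disordered stage to lose, and your hydrate goes straight from one crystal to another. Once the water has been vented, the melt will meet the same form and size of particle that it already dissolves. Expect much the same product as now, with no prospect of cooler processing from dehydration. A second feeder would have nothing to rescue, so keep your preblend and your present temperature profile.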